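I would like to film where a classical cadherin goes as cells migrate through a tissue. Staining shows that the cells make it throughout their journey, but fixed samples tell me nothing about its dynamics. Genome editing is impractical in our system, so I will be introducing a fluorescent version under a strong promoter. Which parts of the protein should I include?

Keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and adjoining charged residues. Omit EC2–EC4, and put the fluorescent protein in place of the remaining tail. Both deletions matter. Surplus intact cadherin can halt migration, while a non-adhesive version retaining the tail is built like a dominant negative and probably competes for catenins. The doubly deleted protein follows the cell's own cadherin by sideways association. Support comes from one cell type, so check that your brightest cells migrate normally and that the reporter colocalizes and co-immunoprecipitates with full-length cadherin.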